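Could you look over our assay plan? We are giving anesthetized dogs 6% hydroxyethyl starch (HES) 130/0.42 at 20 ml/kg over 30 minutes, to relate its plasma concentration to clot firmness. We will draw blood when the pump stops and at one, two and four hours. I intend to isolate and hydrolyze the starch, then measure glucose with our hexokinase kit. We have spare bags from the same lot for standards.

Reading hexokinase results against bag standards is customary, but it assumes that circulating starch stays as substituted as the starch in the bag. The kit detects only unsubstituted glucose, whose share falls in the body. Most of that fall can occur while the pump is running, so even your first sample is likely to read low.

1. Digest plasma and bag standards in hot alkali, precipitate with ethanol, hydrolyze in acid and neutralize.
2. Assay each hydrolysate with hexokinase for unsubstituted glucose (U) and o-toluidine for total glucose (T).
3. Confirm that both give the same HES concentration in ice-cold blank plasma, spiked from the bag and processed immediately. Never use the pump-stop sample for this check or for rescaling.
4. Relate clot firmness to the o-toluidine concentration at every time.

Plan for o-toluidine to read roughly 15–30% higher from pump stop through four hours. That range rests on limited pig evidence, and dogs may differ. Check by calculating the degree of substitution, 1 − U/T, for the bag and every draw.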